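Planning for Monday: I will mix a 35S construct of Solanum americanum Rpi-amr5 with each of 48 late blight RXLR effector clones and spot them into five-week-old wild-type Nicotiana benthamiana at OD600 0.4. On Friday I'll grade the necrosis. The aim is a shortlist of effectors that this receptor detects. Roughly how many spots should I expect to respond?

All of them, now that I think it through, along with any spot containing Rpi-amr5 alone. This sensor activates the NRC helpers native to N. benthamiana without needing an effector. Friday's leaves would tell me nothing about specificity, nor would they mean that the gene is useless. Moving it to the SaNRC4a promoter would still leave me with dead tissue.

I need nrc2/3/4 plants, where that death disappears, and S. americanum NRC2 under 35S to restore signalling. I must pick the right clone, because both N. benthamiana NRC2 and S. americanum NRC3 give effector-independent death with Rpi-amr5.

I'll infiltrate sensor, helper and single effectors at OD600 0.2 and grade on day three. Then I expect a healthy control patch of sensor plus helper, and clear collapse at the hits. Each hit gets repeated with an unrelated sensor and the same helper. Since some recognized effectors could be missed, candidates will also go into susceptible S. americanum SP2271 with Rpi-amr5, at OD600 0.5 for five days.

Monday's infiltration is postponed until I have knockout plants.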